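When a measurement depends on a further step after the event you care about, real events go unrecorded.

Take kidney cells in a perfused chip. We watch for injury by collecting a protein, KIM-1, from the outflow, but cells must first make it and shed it. Some compounds kill without raising it, possibly by suppressing shedding.

Or take foamy virus reporters, which glow only if an infected cell also has a working viral activator. Many infected cells stay dark, probably because they carry silent or defective genomes. Both methods mistake a missing sequel for a missing event.

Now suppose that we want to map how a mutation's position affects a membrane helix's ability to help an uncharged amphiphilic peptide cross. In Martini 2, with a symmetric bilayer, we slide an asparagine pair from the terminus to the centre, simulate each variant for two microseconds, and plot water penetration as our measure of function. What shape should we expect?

Again we are recording a sequel, so some function may go unseen. Easier crossing is our injury or infection, and water is our marker. You may well get a hump at intermediate depth and infer that central mutations do little, although the barrier generally goes on dropping inward. Not every laboratory finds this, so test it.

What the hump conceals is that central polar residues can open the way by thinning out lipid tails, without wetting the core. Plot a second curve showing tail beads lost, relative to polyleucine, within 2.0 nm of the helix laterally and 0.5 nm of the midplane. Where the curves disagree, provisionally follow the tails, and compute barriers for the central and wettest variants.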